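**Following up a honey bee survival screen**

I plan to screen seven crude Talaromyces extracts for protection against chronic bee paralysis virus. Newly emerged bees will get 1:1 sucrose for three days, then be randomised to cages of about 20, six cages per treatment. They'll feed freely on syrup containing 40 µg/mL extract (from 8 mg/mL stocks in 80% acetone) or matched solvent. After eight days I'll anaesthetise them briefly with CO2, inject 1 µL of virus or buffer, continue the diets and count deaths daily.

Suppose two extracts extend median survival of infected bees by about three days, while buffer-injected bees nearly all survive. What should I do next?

Repeat the two hits with fresh extract batches and bees from several colonies, adding a dose series (for example 10, 40 and 160 µg/mL at equal solvent) and viral load measurements. Sample separate cages at about one, three and five days after injection for RT-qPCR, before deaths leave only selected survivors. Record syrup consumption, and analyse survival with cage as a random effect.

Three extra days is a credible lead. Randomisation, replicate cages and the matched 0.4% acetone make the comparison fair, and good survival after buffer injection shows that handling is not driving the deaths. Because the virus is injected, reduced feeding cannot lower the inoculum. Replication will confirm the effect size after selecting two winners from seven.

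Viral load then directs the work. Less virus alongside longer survival suggests restricted replication, either directly or through host defences, whereas an unchanged load suggests better tolerance of infection. If protection holds, fractionate the extracts, follow the activity with the same assay, and identify the active compounds by LC-MS and NMR.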